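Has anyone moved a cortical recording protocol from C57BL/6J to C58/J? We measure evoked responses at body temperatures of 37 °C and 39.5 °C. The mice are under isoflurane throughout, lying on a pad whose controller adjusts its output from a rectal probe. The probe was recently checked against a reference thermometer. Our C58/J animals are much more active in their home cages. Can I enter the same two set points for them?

Yes, enter 37 °C and 39.5 °C as you normally would.

Changing strain causes trouble when awake mice sit in a chamber at a fixed air temperature. Each strain then settles some distance above the air, and C58/J needs a chamber roughly 5 °C cooler than C57BL/6J does to reach 39.5 °C. With that equipment, you would start well below the familiar setting and work upward.

Your controller, however, takes its input from the rectal probe. The number you enter is already the animal's temperature, and if one mouse produces more heat, the pad supplies less. Home-cage activity gives you no reason to alter that target. Chamber figures also do not apply to anaesthetized animals on contact heating, and entering 33.5 °C would just make your mice hypothermic.

Secure the probe at a consistent depth, keep the pad's usual upper limit, and let the reading stabilize before each recording block. Monitor breathing and anaesthetic depth as always, and save the temperature trace with the evoked responses.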